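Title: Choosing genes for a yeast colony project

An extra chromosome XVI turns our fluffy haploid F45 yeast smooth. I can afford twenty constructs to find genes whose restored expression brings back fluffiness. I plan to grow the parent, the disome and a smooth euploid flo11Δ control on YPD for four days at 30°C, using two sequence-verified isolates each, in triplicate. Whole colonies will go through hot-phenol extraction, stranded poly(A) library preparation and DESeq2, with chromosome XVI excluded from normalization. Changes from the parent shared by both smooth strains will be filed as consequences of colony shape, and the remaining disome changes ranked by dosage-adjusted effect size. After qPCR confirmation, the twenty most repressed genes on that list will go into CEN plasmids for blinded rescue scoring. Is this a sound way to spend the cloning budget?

Sequencing will tell me that a transcript is scarce, but not why, and that matters for the subtraction step. In the flo11Δ control, FLO11 RNA is absent because the gene was deleted. If the extra chromosome makes colonies smooth by repressing FLO11, that RNA will be low in the disome too. The rule would then file it as a consequence of shape, discarding a gene whose loss your own control shows is sufficient to cause smoothness.

Even if colony shape had no effect on transcription, I would still see that overlap, along with any changes following directly from loss of Flo11. Shared changes can therefore be causes as well as consequences. This is a concrete possibility because chromosome XVI carries DIG1, whose product inhibits the Ste12 and Tec1 pathway that activates FLO11. The remaining list might retain upstream regulators, but could be dominated by aneuploidy responses unrelated to morphology. Confirmation by qPCR would not expose that selection error.

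Other concerns seem smaller. Excluding chromosome XVI from normalization and adjusting for dosage handle the direct copy-number effect. Whole colonies mix cell states, which may dilute local changes, but strong repression should remain visible. Hot phenol and poly(A) selection suit the messenger RNAs you want.

The rescue has one related weakness, however. A CEN plasmid carrying a native promoter adds only a copy or a few, still exposed to whatever represses the chromosomal gene. A smooth transformant could then mean that expression was never restored.

I would make two changes before spending the budget. First, use the flo11Δ comparison as an annotation rather than an exclusion, keeping shared genes eligible and reserving a construct for FLO11 if it is repressed in the disome. Second, drive the candidates from a promoter independent of that repression. I am very confident that the present filter risks removing your best candidate, though less sure that restoring FLO11 alone will bring back fluffiness.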